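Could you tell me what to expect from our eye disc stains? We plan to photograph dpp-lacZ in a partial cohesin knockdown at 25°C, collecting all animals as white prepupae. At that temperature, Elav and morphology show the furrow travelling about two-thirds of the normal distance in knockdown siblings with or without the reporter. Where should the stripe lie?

Slower larval development could mimic a lagging furrow, but collecting white prepupae matches your animals by stage.

You are also putting a marker into weakened living tissue, and markers can change what they track, as when a fluorescent histone slows the cell cycles that it is meant to time. Indeed, dpp-lacZ can spare controls yet turn the sluggish furrow of a partial APC/C knockdown into none at all.

To mislead you in that way, it would have to make carriers worse than their reporter-free siblings. Yours are equally affected, by independent measures, at your working temperature. A furrow that gets two-thirds of the way also has plenty of room to deteriorate, so enhancement would be visible.

Expect the stripe at the delayed furrow, nearer the posterior edge than in controls. Use the reporter as planned, and attribute the lag to the knockdown.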